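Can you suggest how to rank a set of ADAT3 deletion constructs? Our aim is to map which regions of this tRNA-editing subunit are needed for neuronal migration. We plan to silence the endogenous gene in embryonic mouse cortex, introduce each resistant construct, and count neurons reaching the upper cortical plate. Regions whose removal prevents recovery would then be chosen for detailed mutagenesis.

The natural first attempt is to add each construct by itself, but even full-length ADAT3 fails to rescue that way, so dispensable regions would look essential. Positioning recovers when resistant ADAT3 is supplied with its partner, active ADAT2. Establish that rescue first, titrating full-length ADAT3 with ADAT2 present until it matches a non-targeting control. Then substitute each deletion, holding ADAT2 constant, confirming protein levels comparable to wild type, and scoring before birth. Choose regions for mutagenesis only from deletions that fail under conditions where the full-length pair succeeds.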